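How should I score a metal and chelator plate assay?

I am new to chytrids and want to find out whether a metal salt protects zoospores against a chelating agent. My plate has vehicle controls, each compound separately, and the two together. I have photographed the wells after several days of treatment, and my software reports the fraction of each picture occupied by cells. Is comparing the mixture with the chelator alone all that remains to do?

Best answer: You need a second measurement. Your current comparison tests growth during treatment, but protected spores may sit there alive and stalled, occupying as little space as dead ones. You could miss the protection completely.

Save your end-of-treatment readings, exchange all wells into unsupplemented, chelator-free medium without losing the spores, and photograph them roughly four days later. For each date, calculate mixture coverage minus chelator-only coverage. A gap that opens after the exchange shows preserved capacity to recover. Wash both groups alike, because spores sometimes rebound without any help from metal.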